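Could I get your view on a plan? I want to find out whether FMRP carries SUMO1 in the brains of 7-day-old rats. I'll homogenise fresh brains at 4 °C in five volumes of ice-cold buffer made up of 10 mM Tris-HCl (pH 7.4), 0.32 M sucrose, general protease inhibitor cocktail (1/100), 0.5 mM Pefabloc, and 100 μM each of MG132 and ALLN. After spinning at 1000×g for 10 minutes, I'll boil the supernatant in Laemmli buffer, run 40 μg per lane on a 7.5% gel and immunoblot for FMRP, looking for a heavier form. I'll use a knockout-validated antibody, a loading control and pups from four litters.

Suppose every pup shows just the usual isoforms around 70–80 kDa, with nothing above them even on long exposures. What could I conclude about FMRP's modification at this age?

Let's follow a SUMO1-modified FMRP molecule from the brain to the gel. When we homogenise, we mix it with SUMO proteases, the SENPs, in a mild buffer that leaves them active. Conjugation needs ATP and falters as the extract is diluted and depleted, whereas removal needs no energy. Our molecule is exposed throughout homogenisation and the ten-minute spin, until we boil it.

Do our inhibitors protect it? SENPs are cysteine proteases that ordinary cocktails inhibit poorly. Pefabloc targets serine proteases, while MG132 and ALLN target the proteasome, calpains and some cathepsins. We have no N-ethylmaleimide or equivalent. Cold slows SENPs, but they can still strip much of a conjugate over this interval. Since usually only a small fraction of a target carries SUMO, roughly a few percent or less, that loss could easily erase our band. The loading control, validated antibody and four litters would all look fine regardless.

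We also have a sensitivity problem. Even a preserved conjugate, expected roughly 15–20 kDa higher per SUMO, might be too scarce to see in 40 μg of total extract. Longer exposure helps only until background takes over.

So we can conclude only that no heavier FMRP was detectable in these extracts. We would probably get that blot whether or not FMRP carries SUMO1 at day seven. We should repeat with about 20 mM fresh N-ethylmaleimide in the homogenisation buffer, or lyse directly in hot SDS, and check that high-molecular-weight SUMO1 conjugates survive. Then we can immunoprecipitate FMRP from denatured, diluted extract and blot for SUMO1, alongside an IgG control. A heavier band recognised by both antibodies, and lost in the original unprotected buffer, would be good evidence for the modification.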